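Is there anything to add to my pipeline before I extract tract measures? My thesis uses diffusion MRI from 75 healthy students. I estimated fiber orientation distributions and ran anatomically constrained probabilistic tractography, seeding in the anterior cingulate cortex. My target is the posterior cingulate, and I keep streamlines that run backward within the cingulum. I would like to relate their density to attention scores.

Your pipeline can stay as it is. Cingulate tracking runs into trouble when the target is the insula or ventrolateral prefrontal cortex, because those fibers travel sideways through large front-to-back bundles that capture the streamlines. In that case, dividing directional amplitudes by their standard deviation across people can help. Your streamlines run along the cingulum, so the dominant orientation is the very one you want to follow. Track on the unmodified distributions, do the usual visual checks for stray streamlines, extract densities with the same settings for everyone, and fit your attention model.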